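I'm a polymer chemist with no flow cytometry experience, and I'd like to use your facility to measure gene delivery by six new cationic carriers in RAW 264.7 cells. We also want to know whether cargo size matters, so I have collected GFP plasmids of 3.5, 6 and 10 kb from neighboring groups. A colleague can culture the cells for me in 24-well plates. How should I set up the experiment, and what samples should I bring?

Screen the carriers with one plasmid first. Borrowed plasmids probably differ in promoter, GFP variant and purity, so test size later using one backbone and an identical GFP cassette, with noncoding filler. Even closely related GFPs can differ in brightness, and dim cells get counted as negative, which could mimic a size effect. Use endotoxin-free preps, since endotoxin activates these macrophages.

Seed 100,000 cells per well overnight, then add 0.5 µg DNA at N/P ratios of 5, 10 and 20 in duplicate, changing the medium after four hours. Include untreated cells, DNA alone, a commercial reagent with the same plasmid, heat-killed cells for the viability stain, and each carrier with a nonfluorescent plasmid, because polyplexes can raise background fluorescence.

At 24 hours, bring each well's cells, including floaters, strained and on ice in 300 µL PBS with 2% serum. We'll measure viability, percentage positive and brightness. Book a small pilot first, then plan three independent runs.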